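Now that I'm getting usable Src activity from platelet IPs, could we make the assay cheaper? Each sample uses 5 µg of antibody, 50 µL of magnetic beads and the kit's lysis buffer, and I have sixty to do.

Yes. I'd expect 1 to 2 µg of antibody and 15 to 20 µL of beads to be enough, because platelets are very rich in Src.

Using one pooled lysate, compare your current conditions with 2 µg on 20 µL and 1 µg on 10 µL, plus a control IgG. Choose the cheapest that gives reproducible activity well above background and preserves the difference between resting and stimulated samples. Even the middle option saves 60% on both reagents.

Protein A/G agarose is usually cheaper still, though slower to wash and easier to lose across sixty tubes. I wouldn't reuse beads.

Homemade buffer saves less, so keep the kit's if you have enough for the whole series. Otherwise, try 50 mM Tris at pH 7.4, 150 mM NaCl, 1% NP-40, 1 mM EDTA, 1 mM vanadate and protease inhibitors. Compare it in the pilot, because some Src moves into the detergent-insoluble cytoskeleton when platelets aggregate.

Load the antibody onto the beads in one batch, with 10% extra, to keep the samples consistent.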